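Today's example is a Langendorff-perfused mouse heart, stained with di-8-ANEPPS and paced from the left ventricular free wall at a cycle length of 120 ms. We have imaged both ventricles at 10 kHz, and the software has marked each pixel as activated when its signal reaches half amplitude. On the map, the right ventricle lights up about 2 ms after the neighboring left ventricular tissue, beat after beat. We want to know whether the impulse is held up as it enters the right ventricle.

Before you explain that map, look at the upstrokes behind it. Half-amplitude timing assumes that each pixel sees one wavefront. But the mouse right ventricular wall is thin, and you probably collect light from the septum beneath it too. If the septum activates later, the signal rises quickly and then creeps to its peak. That creep adds amplitude, raises the halfway level and makes the crossing about 2 ms late. Our entire delay could be artifact, and it would repeat on every beat.

So what do you do? First, make sure you can resolve both phases. Our fast dye at 10 kHz will do. At 250 Hz you would get one or two samples per upstroke, and a slow indicator such as ArcLight would blur the phases together.

Second, and most important, sort the minimally filtered upstrokes by shape: a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. Map those classes. Wherever the last one coincides with late activation, be suspicious.

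Third, retime every pixel at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and check that it lands on the initial fast phase.

Fourth, map half-amplitude time minus derivative time, and recalculate your delays and velocities. Retiming only roughly halves the error, so a leftover millisecond may still be artifact.

Fifth, to establish a real delay, record unipolar electrograms and time their steepest downstrokes. Subtract each electrode time from the mean of the surrounding optical times. Summarize these errors by region and shape, since a whole-heart average dilutes them. Uniform upstrokes should come out near zero.

These sizes rest on little evidence, and the septal source is inferred, so never subtract a fixed correction. Without electrodes, report both timings, and don't call this lag conduction if its upstrokes have two phases.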